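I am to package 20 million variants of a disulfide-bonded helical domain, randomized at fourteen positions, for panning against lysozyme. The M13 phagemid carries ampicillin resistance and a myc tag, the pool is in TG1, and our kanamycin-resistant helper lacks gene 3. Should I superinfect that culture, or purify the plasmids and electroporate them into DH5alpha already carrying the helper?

The first route is quicker, but it leaves the producers able to take up what their neighbours release. In such a culture, a harmful member of a pool need not stay in its original cell. TG1 has F pili, and fourteen randomized positions around disulfides could well give variants that damage it. Superinfection of this sort of library can yield several logs less than the parent, possibly through reinfection, though that is unproven. I could end up panning too few copies of each clone.

So I'll produce in the F-negative DH5alpha, keeping TG1 for cloning, recovery and titering. I need 60 million transformants to retain about 95% of equally abundant clones. After recovery, they will grow overnight at 32°C with 50 µg/mL ampicillin and 70 µg/mL kanamycin, and I'll look for 10^10 to 10^11 ampicillin-resistant units per mL.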